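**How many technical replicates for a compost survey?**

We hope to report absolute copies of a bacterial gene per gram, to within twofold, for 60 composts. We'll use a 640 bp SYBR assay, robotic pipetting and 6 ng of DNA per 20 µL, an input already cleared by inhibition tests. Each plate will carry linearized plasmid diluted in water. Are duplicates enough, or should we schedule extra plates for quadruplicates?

**Best answer**

With compost most people would ask about inhibitors, but your tests at that input answer them.

Before counting wells, look at the fact that your yardstick and your specimens are measured under different conditions. Replication reduces scatter, but it preserves any consistent difference between those conditions. In an exponential process, even a modest difference in rate compounds into a large error.

Your compost reactions carry 0.3 ng/µL DNA, while the standards carry a trace. At this amplicon length, trace-DNA reactions can be markedly less efficient, through a mechanism that remains unproven. The standards then need extra cycles, and every compost is credited with too many copies. That can be severalfold or worse, well outside your tolerance, while the dilution series still reports an acceptable efficiency.

Schedule a pilot before any extra replicates. Add carrier DNA that lacks your primer sites to the master mix for standards, samples and blanks, at 1 ng per 20 µL reaction, or 0.05 ng/µL. Include a plain mix for comparison, since the benefit varies between products. Don't exceed 0.1 ng/µL, where apparent efficiencies often become misleading. Export fluorescence without baseline subtraction, and use LinRegPCR to compare individual wells. Once standards and composts agree within 70–110%, look at the pilot's replicate scatter. If it is comfortably below twofold, run duplicates, with that same mix on every plate.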